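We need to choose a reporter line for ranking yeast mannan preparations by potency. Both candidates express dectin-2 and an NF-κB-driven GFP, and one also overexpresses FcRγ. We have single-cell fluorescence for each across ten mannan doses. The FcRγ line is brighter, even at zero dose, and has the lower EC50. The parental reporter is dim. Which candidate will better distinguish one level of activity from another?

A cell's fluorescence arises from all the ligand it meets. Write GFP = f(d + s) + noise, where d is added mannan and s represents the culture's own glycans. Extra FcRγ makes f rise at lower inputs, so a formerly invisible f(s) can become substantial. The bright blank therefore probably reflects self-recognition.

Blocking s should then lower it. Grow cells for 48 hours, allowing old GFP to clear, in 25 mM mannose, 25 mM galactose or plain medium. Read after a 16-hour mock stimulation. A mannose-specific drop supports recognition, provided dectin-1 signaling survives. The precedent is narrow, so run this check.

Because baseline activation varies among cells, subtracting its mean leaves its noise. A brighter line with a lower EC50 can thus distinguish doses less well. Using about 100,000 cells per line, bin GFP and compute I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities, repeat at several sample sizes N, and extrapolate to 1/N = 0. Prefer the line with the higher resulting capacity.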